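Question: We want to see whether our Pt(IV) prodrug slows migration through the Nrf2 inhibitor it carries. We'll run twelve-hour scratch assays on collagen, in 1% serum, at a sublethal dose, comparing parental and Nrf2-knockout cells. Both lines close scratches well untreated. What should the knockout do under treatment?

Best answer: Notice that the mutation could affect the drug's conversion as well as its target. Cells that convert a precursor poorly can look indifferent to it, however its products work.

Your knockout may therefore keep migrating under either hypothesis. Without Nrf2, cystine import can fall and Pt(IV) reduction may lag, withholding platinum and inhibitor alike. A platinum effect would then pass for an Nrf2 effect. Not every lab's results point this way, so verify it locally.

Unchanged closure won't identify the mechanism, even with plenty of room to detect slowing. Nor will baseline oxidative stress or glutathione readings, since protein cysteines can reduce Pt(IV). Include equimolar free cisplatin to bypass reduction. If it slows the knockout and the prodrug doesn't, suspect uptake or activation. To decide, sample both lines at several points during closure, comparing total platinum for uptake, and intact prodrug and released inhibitor by LC-MS for release.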